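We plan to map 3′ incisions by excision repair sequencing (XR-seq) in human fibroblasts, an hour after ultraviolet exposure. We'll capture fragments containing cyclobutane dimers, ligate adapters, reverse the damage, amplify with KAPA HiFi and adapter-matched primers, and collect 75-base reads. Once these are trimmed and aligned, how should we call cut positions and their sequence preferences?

Reads stopping short of the cut would be the usual concern, but 75 bases easily span fragments of about 22–30 nucleotides.

I'd look instead at the enzyme you are trusting only to copy. An active preparation step can work on unintended targets, making forms that later pass for originals. Adding copper and zinc back to the protein SOD1, for instance, restores its activity but can apparently oxidize its cysteines too, so the metals may get credit for an effect of the handling.

Your unintended targets are fragments that missed 3′ ligation. KAPA HiFi can amplify them anyway, probably because the primer anneals to insert bases matching the adapter's start. Trimming then removes those bases. The read aligns perfectly but ends about three or more nucleotides too near the lesion, and the removed bases show up downstream as a false nuclease preference.

So before calling cuts, retrieve the three reference bases beyond each read's 3′ end, respecting strand. For each read length, find how often they match your adapter's first three bases, and divide by the product of those bases' background frequencies. Look for enrichment in short reads, especially at 20–24 nucleotides. If it's there, discard matching reads at every length, and don't extend them, since their true ends are unknown. Exclude matching background sites too, then count incisions from what remains.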